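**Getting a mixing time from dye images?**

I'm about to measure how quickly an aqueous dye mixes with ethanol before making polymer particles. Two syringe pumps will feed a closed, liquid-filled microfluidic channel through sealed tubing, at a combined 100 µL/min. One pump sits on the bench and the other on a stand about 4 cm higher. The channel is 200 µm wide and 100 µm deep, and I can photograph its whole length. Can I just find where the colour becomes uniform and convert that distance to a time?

Yes, that is the right approach for your device.

Feed height is a concern when a drop falls through air into a stirred liquid. In a small round-bottom flask at 400–800 rpm, a few centimetres of fall can speed mixing severalfold, as much as doubling the stirrer speed does. Your streams meet inside a filled, closed channel, so nothing falls. The syringe pumps set the flow, and both can stay where they are.

Here is the usual procedure.

1. Fix the lighting and exposure. Take one reference image with dye-free liquid in the channel and another with the two feeds premixed in their working ratio.
2. Start both pumps at their working rates, flush out the reference liquid and let the flow become steady.
3. Photograph the channel at known distances from the junction where the streams meet.
4. At each position, take an intensity profile across the width, leaving out the shadows at the walls. Convert it to absorbance with A = −log₁₀(I/I₀), where I₀ comes from the dye-free image.
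5. Divide each profile by its mean and calculate its standard deviation, s. Call the value at the junction s₀ and the value for the premixed reference s∞.
6. Find the distance L beyond which (s − s∞)/(s₀ − s∞) stays below 0.05. This is your 95% mixing length.
7. Calculate the mean velocity as u = Q/(width × depth), using the combined flow Q. The mixing time is then t = L/u.

Your cross-section is 0.02 mm², and 100 µL/min is about 1.67 mm³/s, so the mean velocity is about 83 mm/s. Each millimetre of channel therefore corresponds to 12 ms. Multiply your mixing length in millimetres by 12 ms, and report that time along with the flow ratio and channel dimensions.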